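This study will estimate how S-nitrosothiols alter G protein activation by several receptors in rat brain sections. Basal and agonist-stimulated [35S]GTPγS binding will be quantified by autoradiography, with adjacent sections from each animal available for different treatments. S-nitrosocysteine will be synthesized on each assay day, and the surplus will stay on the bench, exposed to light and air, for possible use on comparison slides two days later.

The response will be stimulated minus basal binding, calculated for each animal, receptor and treatment. The primary contrast will be fresh donor against buffer.

Surplus stock will be analyzed as a treatment in its own right and will not be pooled with buffer. After two days under these conditions it all but eliminates receptor-stimulated binding, so using it as the reference would inflate muscarinic enhancement and could disguise reductions at other receptors. Loss of S-NO absorbance will not count as evidence of inactivity.

Surplus stock and equally aged thiol-free vehicle will each be compared with buffer. If the inhibition originates in the synthesis mixture, the vehicle would be expected to inhibit too. The surplus will be eligible as a control only if its basal and stimulated binding match buffer for every receptor.

If S-nitrosylation underlies the fresh-donor effects, as is probable, they should reverse with thiol and be shared among S-nitrosothiols, although S-thiolation could behave similarly. We will declare an effect specific only when it reverses with 1 mM dithiothreitol and recurs with several fresh donors.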